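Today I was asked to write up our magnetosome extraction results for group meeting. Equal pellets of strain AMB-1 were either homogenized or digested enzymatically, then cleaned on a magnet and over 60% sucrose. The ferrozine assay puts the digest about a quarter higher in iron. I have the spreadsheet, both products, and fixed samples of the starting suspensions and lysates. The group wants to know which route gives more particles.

Declaring the digest the winner could mean recommending whichever method broke fewer cells. Survivors can persist through magnet and cushion, bringing all their iron, only about 25–45% of which may be magnetite.

I'll get the unlysed fraction, u, from permeant DNA stain counts before and after lysis. With equal recovery of cells and particles, the fractional excess is u / [f × (1 − u)], where f is that magnetite share. Just 10% survival gives roughly 25–45%, covering our gap. Since this is only an estimate, I'll also see whether further disruption and washing removes more iron than washing alone.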